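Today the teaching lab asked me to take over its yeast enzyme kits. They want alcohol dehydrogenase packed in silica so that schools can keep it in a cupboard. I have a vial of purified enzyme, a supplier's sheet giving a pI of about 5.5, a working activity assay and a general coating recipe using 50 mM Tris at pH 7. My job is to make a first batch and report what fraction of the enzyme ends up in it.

I should start in 50 mM glycine at pH 7.4, with no Tris carried over and nothing else added. An enzyme this acidic could give me an empty filter under the general recipe, probably because it has little attraction for negatively charged silica. Glycine may capture nearly all of it, though I must keep checking the pH with such weak buffering.

Forcing a precipitate with magnesium is tempting, but I could end up mailing silica while most of the enzyme went down the sink.

Experience with glycine is slight, and I cannot assume it extends to this enzyme. I will set it beside Tris and Tris containing 20 mM calcium chloride, using 1 mg of enzyme in 1 mL and an enzyme-free partner for every tube. I will add prehydrolysed tetraethyl orthosilicate at 1:50, allow an hour, spin at 14,500 × g and wash with water. The fraction to report is 1 − (enzyme mass in supernatant plus wash)/(mass added).

That number picks my batch buffer. Before any kits leave, I will also check the batch filtrate for losses and the released enzyme for activity.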